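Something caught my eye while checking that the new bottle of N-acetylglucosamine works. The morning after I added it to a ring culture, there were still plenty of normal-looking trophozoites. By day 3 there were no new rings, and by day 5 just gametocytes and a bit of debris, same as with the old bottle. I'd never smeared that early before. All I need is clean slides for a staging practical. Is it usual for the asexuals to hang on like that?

Yes, that's usual, and your new bottle is working. N-acetylglucosamine acts mainly late in the cycle and at reinvasion, so existing rings still grow into normal-looking trophozoites. The real test is whether new rings appear, and you had none on day 3.

For the practical, I'd do this:

1. Keep it at the usual 50 mM for about five days in total, then return to ordinary medium. Feed daily with prewarmed medium and keep trips out of the incubator short.
2. Smear every day or two to collect all the stages. Counting from addition, expect roughly stage II on days 3 to 4, III on days 5 to 6, IV on days 7 to 9 and V from day 10. Early slides will contain dying asexuals, which students can mistake for stage I.
3. Smear mature cultures promptly and dry them quickly, since stage V cells can round up as they cool.
4. Fix in methanol and stain with fresh, filtered 10% Giemsa at pH 7.2 for 10 to 15 minutes.

A little debris won't matter, but if gametocytes are too sparse for students to find, a warm magnetic column will concentrate them. Make spares and coverslip the best, so they survive repeated oiling and wiping.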